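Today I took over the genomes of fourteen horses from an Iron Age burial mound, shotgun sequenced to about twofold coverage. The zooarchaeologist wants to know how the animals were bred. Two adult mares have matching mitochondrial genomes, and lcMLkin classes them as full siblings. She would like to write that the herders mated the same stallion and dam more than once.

Her claim fails if these are a dam and her daughter. The sibling label rests on k0, the share of the genome with nothing identical by descent, which lcMLkin can overestimate even in well-covered ancient humans. I know of no error rate for horses, so I will look directly at the chromosomes.

I will draw one allele per mare at each SNP and plot the mismatch rate, taking b from unrelated horses in the mound. Starting at 1 Mb, I will enlarge windows until sqrt(p(1−p)/n), with rate p over n sites, is far below 0.25b. A steady 0.75b indicates dam and daughter. Long blocks at 0.5b, 0.75b and b indicate sisters. Pedigreed modern horses, thinned to similar coverage, can show me both patterns.

I also want shared segments, which should cover nearly all the autosomes for a dam and daughter and about three quarters for sisters. That requires a horse reference panel, genetic map and validation, because human ancIBD settings may not transfer. Runs of homozygosity will flag close breeding that could distort both checks.

Agreement between the checks outranks k0. Otherwise I will report only first-degree kinship.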